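An 80 kDa band, the FdhF subunit, nearly vanishes when the bacterial complex formate hydrogenlyase is purified in oxygen-free gas containing hydrogen. The gas possibly weakens its already loose attachment. The remaining complex has excellent hydrogenase activity, concealing the loss.

In older Toxoplasma cysts, continuous exposure to mild detergent during staining can erase the protein GRA5 from the periphery while the cyst wall stains normally. In each case, processing leaves a convincing structure with a piece missing.

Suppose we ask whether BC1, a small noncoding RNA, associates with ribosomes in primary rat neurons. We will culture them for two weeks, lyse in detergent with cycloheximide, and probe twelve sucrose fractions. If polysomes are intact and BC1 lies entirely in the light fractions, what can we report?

Polysomes are the convincing structure here, and BC1 could be the missing piece. We could report no comigration after native lysis, but calling it free in neurons might overlook real binding. Instead of altering gas or detergent, test for loss by fixing first. Another small RNA needs about 2% formaldehyde, so a negative at customary low doses settles little.

1. Fix neurons with 0, 0.5, 1, 2 and 3% for 10 minutes at room temperature, then quench with glycine.
2. Sonicate on ice, which fixed polysomes should survive.
3. Look for a growing share of BC1 at 40S and heavier.
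4. If it grows, choose the plateau or the last dose with efficient lysis, accepting broadened peaks.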